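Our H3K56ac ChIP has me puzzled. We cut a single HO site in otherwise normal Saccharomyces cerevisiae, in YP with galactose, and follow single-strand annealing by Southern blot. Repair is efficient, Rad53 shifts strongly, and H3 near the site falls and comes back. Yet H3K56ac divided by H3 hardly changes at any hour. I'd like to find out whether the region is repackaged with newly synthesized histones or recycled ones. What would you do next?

Most people would first try another antibody or more chromatin, and then settle on recycled histones when the line stayed level. However, a level line is also what new histones are expected to give here. Sirtuins, presumably Hst3 and Hst4, seem to deacetylate K56 soon after deposition, and a better IP cannot recover a mark that has gone. Your Rad53 shift offers no assurance either. Although the checkpoint can lower Hst3, you cannot rely on that to protect the mark after one repairable break.

Instead, rerun the induction in two flasks, one untreated and one containing 25 mM nicotinamide from before H3 starts returning until sampling ends. Run your Southern on both to time cutting and repair, and repeat the Rad53 blot on both to catch any effect on the checkpoint. Harvest before cutting, then crowd your harvests around the first appearance of the product band. Inhibition gives you only a temporary window, possibly because the marked histones are later exchanged.

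From each lysate, pull down both H3K56ac and H3. Quantify a position roughly 0.6 kb from the HO site and an unbroken reference region. At each, divide H3K56ac percent input by H3 percent input, and express the answer relative to the precut sample. Keep the two regions as separate curves so that a global response to nicotinamide is visible.

A passing peak confined to the break in the treated flask argues that new histones arrive and are normally deacetylated quickly. It does not exclude some recycling, identify the enzyme or give a rate. Continue to judge repackaging itself from total H3.

Should neither flask show a peak, verify the inhibitor by blotting for bulk H3K56ac, verify specificity with rtt109Δ cells, and ask whether local transcription supplies enough background to hide a small gain. This behavior is known from just one break in one background, so your timing may differ.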